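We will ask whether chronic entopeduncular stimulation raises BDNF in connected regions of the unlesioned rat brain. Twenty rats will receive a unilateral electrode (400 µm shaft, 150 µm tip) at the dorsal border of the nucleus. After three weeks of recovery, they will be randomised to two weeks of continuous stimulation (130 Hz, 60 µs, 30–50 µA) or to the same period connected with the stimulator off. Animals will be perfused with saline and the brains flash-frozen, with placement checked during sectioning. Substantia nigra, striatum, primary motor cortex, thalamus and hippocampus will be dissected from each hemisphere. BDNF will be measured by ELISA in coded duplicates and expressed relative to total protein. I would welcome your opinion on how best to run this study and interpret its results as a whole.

I first ask what I would see if stimulation did nothing. The electrode would still leave a track with reactive glia, and BDNF might differ between hemispheres, particularly in cortex or thalamus near the shaft. But the stimulator-off rats carry the same injury for the same five weeks, so that asymmetry would appear in both groups. To mimic an effect, damage would have to differ between groups, which is unlikely with randomisation after recovery and charge-balanced pulses of only 1.8–3 nC. To mask one, a narrow, healed track would have to dominate BDNF across a whole dissected region, which also seems unlikely.

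What else could the ELISA see? Rat platelets contain BDNF, but saline perfusion removes most blood from both groups. The antibodies may recognise proBDNF as well as the mature protein, and extraction may leave some BDNF behind. With identical processing, that chiefly affects what I call the measurement and its absolute value. The practical concern is striatum, where levels are low enough that a reading near the assay floor could hide a change. I would check dilution linearity and spike recovery on spare tissue.

I would run the study as planned, keeping tissue frozen during placement checks and dissection, collecting both groups at the same time of day, and balancing them across plates. The main comparison is stimulated against stimulator-off rats for the same region and hemisphere, with primary regions and placement exclusions fixed beforehand. The opposite hemisphere is a secondary outcome, since effects can cross the midline. A rise over the implanted controls would show that stimulation at this site increases regional BDNF content, without establishing local synthesis, release or neuroprotection. No difference would argue against a sizeable sustained rise at two weeks in healthy rats.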